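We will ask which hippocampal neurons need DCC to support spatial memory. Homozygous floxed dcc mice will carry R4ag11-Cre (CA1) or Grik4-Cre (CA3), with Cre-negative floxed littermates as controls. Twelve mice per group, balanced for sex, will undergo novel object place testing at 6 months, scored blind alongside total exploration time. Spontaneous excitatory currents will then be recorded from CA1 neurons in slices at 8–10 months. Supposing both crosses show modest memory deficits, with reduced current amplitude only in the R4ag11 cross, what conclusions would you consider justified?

The assignment to cell types depends on where each driver has acted by the time you test. If both lines deleted DCC in both subregions, an apparent CA3 requirement could really be a CA1 requirement, or the reverse. That would take recombination in a substantial share of the other population, whereas these drivers strongly favour their respective subregions, and scattered cells are unlikely to produce a behavioural deficit. Your recordings also argue against extensive overlap, since widespread CA1 deletion in the Grik4 cross should reproduce the amplitude reduction. DCC staining at the ages tested would document the pattern, including any loss in dentate gyrus or cortex, but I would not expect overlap to overturn the result.

The larger risk is overreading the currents. Reduced amplitude fits weaker postsynaptic AMPA receptor responses, but spontaneous events include action potential-driven release and come from several inputs. Normal amplitude in the Grik4 cross is also entirely compatible with altered release probability or plasticity at Schaffer collaterals. This limits the mechanistic claim without weakening the behavioural one, particularly as the recordings come months after testing.

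Provided total exploration is comparable, I would conclude that DCC in both the CA1 and CA3 targeted populations contributes to normal object place memory in adult mice, with neither fully compensating for its loss in the other. Modest deficits support a contribution rather than an absolute requirement. Deletion in CA1 also reduces spontaneous excitatory current amplitude, consistent with a postsynaptic role, while deletion in CA3 impairs memory without a detectable change in that measure. A presynaptic role in CA3 is a reasonable hypothesis, which paired-pulse and plasticity recordings could test, but you would not yet have shown it, or that the smaller currents cause the memory deficit.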